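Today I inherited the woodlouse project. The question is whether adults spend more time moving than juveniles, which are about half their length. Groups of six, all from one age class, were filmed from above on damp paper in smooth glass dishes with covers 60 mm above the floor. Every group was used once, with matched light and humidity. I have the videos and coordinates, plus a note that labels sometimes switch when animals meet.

I should compare the age classes directly, using one average per video, and keep the dishes as they are.

I did pause over the size difference. When a lid sits just above animals' backs, the same chamber can disturb the larger group more, even though everyone can walk. That is why I would give male and female fruit flies 3 mm instead of lowering the lid for tidier tracking. But these covers are 60 mm up. Woodlice stand only a few millimetres tall and cannot climb the smooth glass, so neither class comes near the cover. A pilot at another height would answer nothing I need to know.

That leaves the usual work.

1. I will check the distance calibration and overlay tracks on some footage, making sure that juveniles are detected as reliably as adults.

2. I will set a movement threshold above the positional jitter of resting animals, and fix it before looking at the age comparison.

3. I will calculate the fraction of tracked time that each animal spends moving, then average over the six. Dish mates influence one another, so my sample size is the number of videos.

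4. I will correct identities by hand in a few videos from each class and recalculate. Switched labels mostly pass movement from one dish mate to another, so I expect little change, but this will confirm it.

5. I will plot occupancy against distance from the wall and put the edge boundary where the peak ends. Reporting edge and centre alongside the total will show any difference limited to one zone.

6. I will plot the video means and estimate adult minus juvenile moving time with a Welch confidence interval.

If a difference appears, I can report it as a difference between age classes under these light and humidity conditions.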